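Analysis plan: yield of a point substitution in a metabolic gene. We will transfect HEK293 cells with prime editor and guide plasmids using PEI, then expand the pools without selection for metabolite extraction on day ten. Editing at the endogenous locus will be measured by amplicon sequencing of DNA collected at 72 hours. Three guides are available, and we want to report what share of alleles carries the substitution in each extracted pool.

The primary endpoint will be editing on day ten, which requires a second DNA collection. In unselected HEK293 cells read by a fluorescent reporter, the edited fraction drops considerably after 72 hours, most markedly with PEI, even though edits are inherited. The size of that drop is not established at endogenous loci, so we will neither assume stability nor apply a correction factor.

Delivery will change to Lipofectamine LTX, which gives more editing in HEK293 cells and lessens the loss, though some remains. Each guide will be transfected into replicate cultures, and every culture will be sampled at 72 hours and at extraction.

For each sample, we will divide reads carrying the substitution by all usable reads covering the site. We will then subtract the early fraction from the late one. A fall exceeding replicate scatter will mean that the early sample overstates yield. It will not, by itself, count as evidence that the substitution impairs growth.

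Guides will be compared only on matching days, and each extract will be reported with its own day-ten fraction.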